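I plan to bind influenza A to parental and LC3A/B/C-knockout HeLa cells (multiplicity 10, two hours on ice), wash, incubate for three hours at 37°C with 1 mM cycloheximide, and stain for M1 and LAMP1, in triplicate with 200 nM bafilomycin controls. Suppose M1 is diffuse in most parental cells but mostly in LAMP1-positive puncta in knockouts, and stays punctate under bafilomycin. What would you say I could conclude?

My first reading is that without LC3, virus reaches late endosomes but fails to release its M1. Could the knockouts just take up less virus? That would give fewer puncta, but wouldn't explain M1 being held in LAMP1 compartments. Cycloheximide excludes new M1, and bafilomycin confirms that dispersal reflects acid-dependent entry. A quirk of the knockout line is possible, so re-expressing LC3 would firm up the attribution. Poor acidification, failed fusion and failed shell disassembly would all look like this, so I wouldn't choose among them yet. The reading holds, though: the knockouts internalise virus but stall in late endosomes or lysosomes, supporting a role for LC3 at or before uncoating.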